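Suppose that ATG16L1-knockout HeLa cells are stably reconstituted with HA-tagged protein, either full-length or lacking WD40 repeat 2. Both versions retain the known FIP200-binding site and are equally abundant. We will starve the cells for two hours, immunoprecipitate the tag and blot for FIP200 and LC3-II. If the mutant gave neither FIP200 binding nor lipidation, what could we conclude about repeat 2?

This experiment removes part of a structural unit and keeps the remainder. Leftover pieces can interfere with activities located elsewhere, so a lost function need not belong to the missing piece. Receptors displayed on yeast offer a precedent: retaining a short hydrophobic stretch beside the folded domain can spoil display of the entire protein, probably through aggregation, and cutting further improves it.

Here the leftover is six-sevenths of a normally closed propeller. It may misfold or get in the way, although neither explanation is proven. We would risk inventing a second FIP200 site in repeat 2 and overstating the domain's importance.

We could therefore conclude only that this construct is defective. Deleting one ATG16L1 repeat can eliminate lipidation and FIP200 binding while deleting the entire domain leaves some of each. Findings differ among laboratories, so add an expression-matched whole-domain deletion and a knockout control. Sample at 0, 1, 3, 6 and 12 hours, with and without bafilomycin, because the larger deletion may need six hours to respond. Measure its basal protein turnover separately, since that can stay at knockout levels. If it outperforms the repeat deletion, suspect the remnant.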